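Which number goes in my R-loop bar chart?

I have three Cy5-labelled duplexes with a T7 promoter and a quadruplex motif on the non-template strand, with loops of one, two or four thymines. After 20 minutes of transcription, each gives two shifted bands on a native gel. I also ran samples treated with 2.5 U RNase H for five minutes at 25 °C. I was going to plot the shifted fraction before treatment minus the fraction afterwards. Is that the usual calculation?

It is common, but it will probably shortchange your one-thymine construct most. Your lower shifted band should be an R-loop with a DNA quadruplex in its displaced strand. That species partly survives gentle RNase H treatment, and more survives as the loops shorten. Whatever share of the lane remains is the amount your subtraction misses. The upper band, an R-loop with a DNA:RNA quadruplex, normally digests away.

Plot 100 × (lower + upper shifted bands) / total lane signal, using the undigested sample and direct Cy5 excitation. Give each band's share and the transcription time too.

Confirm what you are counting first. Both bands should disappear when 1 mM ITP plus 4 mM GMP replaces GTP, whereas only the upper should go with 7-deaza-GTP plus GMP. Also load untranscribed DNA slowly cooled from 95 °C in 100 mM KCl and 40% PEG-200, which marks quadruplex alone. A band that matches this marker or persists with ITP needs more evidence.

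Labs disagree about this protection, so follow digestion over time at 25 and 37 °C with your own enzyme.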